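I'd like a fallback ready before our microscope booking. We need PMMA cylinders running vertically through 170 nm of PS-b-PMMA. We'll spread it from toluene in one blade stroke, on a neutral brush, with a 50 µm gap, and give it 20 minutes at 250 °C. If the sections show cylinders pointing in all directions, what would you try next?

Your recipe asks the whole depth to organise as one piece. In systems where emerging structure slows molecular motion, much is decided in the opening moments, and extra heating may change little. Dividing the material beforehand can alter those moments, because each part may order before it merges with its neighbour.

A second blade coat can supply such a division, even from the same solution. Around 160 nm, PMMA cylinders that are random in a single coat run vertically through a double one. The likely explanation is that each thin layer forms upright cylinders, which then register and fuse. A disappointing single coat would therefore be poor grounds for replacing your polymer.

I would try two 85 nm coats, with one anneal at the end, since the orientation chosen early can last through it. Layering doesn't favour vertical order in every polymer, so first see whether one 85 nm coat of yours stands up. Next, adjust concentration within 1–3 wt% and speed within 15–35 mm/s until the two passes give roughly additive thicknesses. Expect less benefit if the second dissolves much of the first. After the usual anneal, infiltrate the PMMA with metal oxide, remove the polymer, and look in cross-section for columns spanning the full depth.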